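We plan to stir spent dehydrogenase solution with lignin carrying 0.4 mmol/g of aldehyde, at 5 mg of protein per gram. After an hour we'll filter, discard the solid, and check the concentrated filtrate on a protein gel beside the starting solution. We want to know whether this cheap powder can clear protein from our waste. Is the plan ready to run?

**Best answer:** You have a lightly functionalized solid with plenty of bare surface, and such surfaces can bind molecules independently of their intended chemistry. With lignin, that matters when you want a catalyst. Sparse aldehydes can leave far less activity, probably through contact with the hydrophobic backbone, while the cleared liquid suggests success.

That may well happen in your flask. However, you are discarding the solid and asking only how much protein remains dissolved. An adsorbed, inactive molecule has been removed just as surely as a covalently attached, active one.

Go ahead with the 0.4 mmol/g powder. Compare equivalent volumes of starting solution and filtrate, and read the loss of the band as protein removal.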